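A retinal physiologist would naturally assume that the standard glutamate blockers stop all rod and cone signals. The pathway reporting darkness can nevertheless keep working, probably through incompletely blocked receptors, and its output gets attributed to another light sensor.

An anatomist similarly trusts a genetic switch to admit tracer only to chosen neurons. Nearby cells apparently make just enough receptor to take it up too, and are miscounted as inputs. Both investigators assign a signal elsewhere because they believe its source is off.

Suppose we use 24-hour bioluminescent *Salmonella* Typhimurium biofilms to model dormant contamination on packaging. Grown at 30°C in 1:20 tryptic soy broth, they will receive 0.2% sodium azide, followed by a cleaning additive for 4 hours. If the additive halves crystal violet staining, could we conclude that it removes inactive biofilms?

Inactivity is again assumed, and whatever escapes suppression could supply the effect. Azide stands where the blockers and switch stood, and removal is the misattributed signal. This preservative dose probably leaves cells responsive, so performance against inactive biofilms could be overstated. Unlike stray tracer counts, that contribution has no separate measurement to subtract.

Complete the block instead, expecting to need about 6% (w/v) for 2 hours. Follow luminescence over time across 0.5–10% azide, and maintain the lowest dose that holds it at background. Weigh azide in a hood and rinse before adding acid. Check that biomass survives azide alone. Removal that stops under azide and returns after washout points to an additive that needs active cells.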